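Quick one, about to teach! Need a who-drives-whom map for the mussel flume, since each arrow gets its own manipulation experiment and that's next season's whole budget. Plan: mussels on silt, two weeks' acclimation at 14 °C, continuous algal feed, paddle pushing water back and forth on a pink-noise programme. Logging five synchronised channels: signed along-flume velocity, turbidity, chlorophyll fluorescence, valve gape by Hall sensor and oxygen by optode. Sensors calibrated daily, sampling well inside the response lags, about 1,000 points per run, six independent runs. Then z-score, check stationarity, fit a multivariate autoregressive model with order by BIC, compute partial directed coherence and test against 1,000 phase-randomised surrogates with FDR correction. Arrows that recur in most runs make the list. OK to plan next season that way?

The thing to check is whether your couplings are of a kind this model can see. Partial directed coherence comes from a linear autoregression, so it expects that reversing a driver reverses its effect. Your paddle pushes water both ways, but silt is lifted by bed stress in either direction. Strong positive and strong negative velocities both raise turbidity. Mixing of oxygen, resuspension of algae and probably the gape response also depend mainly on speed.

With roughly symmetrical forcing, those contributions cancel, leaving signed velocity with almost no linear relationship to variables it strongly controls. Flow could then appear to drive nothing. Worse, its effects would act as a hidden common cause: if turbidity responds quickly and gape or oxygen more slowly, the model may draw arrows from turbidity to both. Phase-randomised surrogates and FDR correction would not remove those arrows, because the lagged associations are real. All six runs could reproduce the same wrong map, though results differ between labs on how badly nonlinear couplings distort linear maps.

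The other concerns weigh less. A thousand points is reasonable for five channels at modest model order, your sampling should resolve the lags, and calibration and stationarity checks address drift. Silt can affect fluorescence optically, but that effect is essentially instantaneous and is less likely to reorganise the whole map than omitting its main driver. The pink spectrum is also acceptable, since it provides forcing over a broad range of frequencies.

I would not commit the budget on the analysis as written, and I am fairly sure the risk is substantial unless flow rarely reverses. Make one change: replace signed velocity with a measure of flow strength, calculated from the raw readings before z-scoring. Squared velocity is the natural choice because it roughly tracks bed stress, and plotting turbidity against lagged velocity will show whether absolute speed or a threshold describes the response better. Then rerun the same pipeline and choose experiments from the arrows that recur with that channel included. This needs no new sensors or flume time.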